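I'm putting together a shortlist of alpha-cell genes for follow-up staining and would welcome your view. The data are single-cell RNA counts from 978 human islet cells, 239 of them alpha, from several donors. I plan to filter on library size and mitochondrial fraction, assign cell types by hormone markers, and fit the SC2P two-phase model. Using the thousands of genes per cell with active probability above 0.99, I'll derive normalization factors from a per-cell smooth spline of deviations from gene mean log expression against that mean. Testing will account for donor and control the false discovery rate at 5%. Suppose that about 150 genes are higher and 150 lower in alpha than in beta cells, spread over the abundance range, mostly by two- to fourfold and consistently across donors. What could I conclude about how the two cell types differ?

Normalization by fitting a curve against abundance comes from bulk expression arrays, where most genes were unchanged and the changes at each abundance were roughly balanced. The question is whether islet cells share those properties, since otherwise a spline fitted to each cell could absorb real biology.

Alpha and beta cells are closely related, and 300 changed genes are a small minority of the thousands informing each curve. They also run in both directions across the abundance range. A smooth curve can remove a shift shared by genes of similar abundance, but cannot follow scattered individual genes. Appreciable shrinkage would require many neighbouring genes to move together, and nothing here suggests that.

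Islet cells are unusual in that insulin or glucagon takes a large share of their reads. This distorts total-count scaling, but has little influence on a curve fitted to thousands of genes. Any distortion should be confined to the sparse top end, chiefly the hormones already used to assign identity.

The result supports real, donor-consistent differences in relative expression, with about 150 genes enriched in each cell type, mostly two- to fourfold. The alpha-enriched genes are a sound staining shortlist, with priority going to those with large changes, good abundance and low expression in the other islet cell types.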